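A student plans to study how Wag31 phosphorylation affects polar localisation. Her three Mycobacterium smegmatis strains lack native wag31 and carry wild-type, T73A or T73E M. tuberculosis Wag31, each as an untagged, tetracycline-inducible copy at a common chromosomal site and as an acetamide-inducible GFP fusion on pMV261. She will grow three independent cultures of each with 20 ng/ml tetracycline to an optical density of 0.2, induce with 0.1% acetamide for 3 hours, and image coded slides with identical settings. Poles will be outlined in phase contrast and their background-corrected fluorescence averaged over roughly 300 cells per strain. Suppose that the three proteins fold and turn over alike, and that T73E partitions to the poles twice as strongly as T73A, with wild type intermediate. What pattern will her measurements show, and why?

Wag31-GFP joins the Wag31 scaffold at the cell tips, so polar brightness depends on how much fusion is present and what fraction reaches the poles. Unequal expression could imitate a recruitment difference, but these strains share their promoters, chromosomal site, vector and induction, and the proteins fold and turn over alike. Plasmid copy number varies between cells, but that largely averages out over 300 cells and three cultures.

She will therefore see the brightest poles with T73E, intermediate poles with wild type and the dimmest with T73A. T73E should give roughly twice the T73A signal, because a larger share of a similar protein pool sits at the poles, consistent with phosphorylation favouring polar localisation.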